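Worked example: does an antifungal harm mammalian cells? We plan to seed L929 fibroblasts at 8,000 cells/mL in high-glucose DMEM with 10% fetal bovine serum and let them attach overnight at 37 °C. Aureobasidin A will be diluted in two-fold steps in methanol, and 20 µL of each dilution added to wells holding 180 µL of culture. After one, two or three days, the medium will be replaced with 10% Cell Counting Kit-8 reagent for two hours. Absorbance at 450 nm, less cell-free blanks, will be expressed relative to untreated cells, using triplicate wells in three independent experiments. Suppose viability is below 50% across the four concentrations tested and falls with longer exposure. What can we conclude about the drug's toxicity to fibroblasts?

Cell Counting Kit-8 measures the reduction of a tetrazolium salt by metabolically active cells, so the signal falls whenever anything in the well kills cells or slows their growth. Here each dose brings its solvent with it. Adding 20 µL to 180 µL gives 10% methanol by volume, roughly 2.5 mol/L, at every drug concentration. Cultured cells are normally kept at or below about 0.5–1%. Even with some evaporation, 10% can by itself severely depress viability, and the gap from the growing untreated cells will widen over three days.

We therefore cannot conclude that aureobasidin A is toxic to fibroblasts. The untreated cells received no methanol, and cell-free blanks correct only for background absorbance. Low viability at all four concentrations, worsening with time, is just what the solvent alone could produce, although the drug may also contribute.

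Repeat the experiment with more concentrated stocks, holding methanol at 0.5% or less in every well. Express viability relative to a matched methanol-only control, and keep untreated wells to confirm that this amount is tolerated.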